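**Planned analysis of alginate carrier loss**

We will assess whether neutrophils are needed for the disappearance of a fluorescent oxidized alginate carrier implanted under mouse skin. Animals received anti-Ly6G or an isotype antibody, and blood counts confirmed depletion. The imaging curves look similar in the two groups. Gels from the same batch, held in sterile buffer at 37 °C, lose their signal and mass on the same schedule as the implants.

Unchanged degradation after depletion can mislead when a material depends on cellular oxidants, because a few surviving neutrophils may supply enough. This carrier disappears just as quickly without any cells, so hydrolysis accounts for its loss.

We will therefore use the standard comparison. We will normalize each implant to its early baseline, estimate the time to 50% signal, and report the group difference with its confidence interval. If that interval excludes a meaningful delay, we will conclude that normal clearance does not require neutrophils. No additional animal cohorts are needed.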